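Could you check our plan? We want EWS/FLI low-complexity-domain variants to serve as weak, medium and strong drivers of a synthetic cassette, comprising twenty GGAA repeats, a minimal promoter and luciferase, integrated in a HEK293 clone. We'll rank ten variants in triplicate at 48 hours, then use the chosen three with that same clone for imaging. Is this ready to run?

People often worry about background from endogenous EWS/FLI, but HEK293 cells have no such fusion.

What caught my eye was the bare repeat, since pared-down test systems can lack support that the real one provides. Trimming the sugar chains of one alpha-1-antitrypsin variant, for example, erases a binding advantage that it has when intact. Comparably, an EWS mutant can look dead on an isolated repeat yet rival wild type on a native promoter, perhaps aided by nearby factors.

That problem requires some context to be missing from the test. Yours lacks none, because you'll screen and image the same cassette at the same locus in the same cells.

Go ahead. Rank the variants by induction over empty vector, and pick three that span the range.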